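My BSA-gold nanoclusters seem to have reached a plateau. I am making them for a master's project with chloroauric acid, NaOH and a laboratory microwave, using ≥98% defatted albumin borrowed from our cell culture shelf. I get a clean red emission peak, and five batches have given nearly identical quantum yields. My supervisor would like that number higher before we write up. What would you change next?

Most people would hunt for an even cleaner, more easily unfolded albumin. Purity is indeed the largest factor, but you already have ≥98%, and the hot alkaline reaction leaves ordinary and defatted BSA about equally unfolded. What your protein lacks is bound fatty acid. An equally pure grade that was never defatted would be slightly brighter, while loading yours with palmitic acid should gain you roughly 25% in relative terms. Nobody has proved why.

Start by dissolving palmitic acid in ethanol at 15 mg/mL. You want six molecules per albumin, so multiply the protein mass by 6 × 256/66,400. That comes to 62 µL of solution for 40 mg.

Next, stir together 1 mL each of BSA (40 mg/mL) and chloroauric acid (10 mM) for 90 seconds. Follow with 0.2 mL of 1 M NaOH and 90 seconds more stirring. Heat for 10 seconds at 150 W and let it stand for 20 minutes.

On your first run, immediately divide the product into quarters. Add 0, 2.6, 5.1 and 15.4 µL of the solution, topping each addition up to 15.4 µL with ethanol. This gives 0, 1, 2 and 6 equivalents without a solvent difference.

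Keep the tubes at 4 °C and measure them together, ideally near day four, when undialyzed samples are brightest. Half the signal can disappear within a month.

Finally, record dilute spectra with excitation at 280 nm, counting the band around 650 nm and omitting the protein's own emission. With tryptophan as reference r, QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)², for emission area I, absorbance A and refractive index n.

Look for a rise with dose, since the effect is documented only under narrow conditions. If six equivalents wins, add that amount routinely, either before the reaction or just after it. Going higher has no established benefit.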